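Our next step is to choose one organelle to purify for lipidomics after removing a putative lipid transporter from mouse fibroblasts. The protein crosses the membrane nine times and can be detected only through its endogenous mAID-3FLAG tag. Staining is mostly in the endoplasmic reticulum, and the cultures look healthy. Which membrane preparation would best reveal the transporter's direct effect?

The choice depends on where the protein works. Suppose a fraction f of T tagged molecules arrives there. Staining then divides into fT at the destination and (1 − f)T upstream. Growth requires only that fT exceed some threshold, so a degron could make f small without harming cultures. The brightest compartment would then be the wrong one to purify.

Since one line cannot reveal this, and its frequency in fibroblasts is unknown, vary the tag. Co-stain a matched 3FLAG-only knock-in and the untreated fusion with organelle markers. Purify the organelle that 3FLAG alone identifies, checking any disagreement with another tag position, and reserve the degron for depletion.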